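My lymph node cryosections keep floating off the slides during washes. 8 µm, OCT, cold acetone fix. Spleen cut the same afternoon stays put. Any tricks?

The likeliest cause is fat around the nodes, which sticks poorly to glass and would explain why your spleen holds.

1. Trim off the fat under a dissecting scope and blot the node before embedding. For existing blocks, cut deeper, past the fatty edge.
2. Use fresh charged slides and air dry for at least an hour, since small sections have little grip.
3. Fix in cold acetone for 10 minutes, then dry for another 20 before adding buffer.
4. Ring sections with a hydrophobic pen and wash by pipetting beside them, without shaking.

Try a spare slide with the longer drying first. If it still lifts, switch to gelatin-coated or Superfrost Plus Gold slides, or fix for 10 minutes in 2% paraformaldehyde if your epitopes tolerate it.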